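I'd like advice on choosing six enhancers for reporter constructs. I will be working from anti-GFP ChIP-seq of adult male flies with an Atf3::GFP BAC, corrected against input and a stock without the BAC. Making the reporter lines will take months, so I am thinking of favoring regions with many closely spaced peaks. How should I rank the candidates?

Ranking by density would steer you toward the stretch of genome your BAC carries. Expect it to contain around a quarter of your peaks, even with both corrections.

Get the clone's complete coordinates, count the peaks inside and take them out of the ranking. Reconsider one only if something else supports it, for example an Atf3 motif defined from outside peaks. Before spending months on such a candidate, confirm it by ChIP-qPCR with a native antibody or endogenous tag in transgene-free flies. Note your exclusions, then choose your six from the outside peaks and any confirmed ones.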